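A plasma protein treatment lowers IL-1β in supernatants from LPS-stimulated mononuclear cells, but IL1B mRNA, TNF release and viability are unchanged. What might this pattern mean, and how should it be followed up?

The likeliest explanation is reduced IL-1β processing or release. Unchanged mRNA and TNF suggest intact LPS signalling, but IL-1β also needs inflammasome activation, caspase-1 cleavage and export. Alternatives are reduced pro-IL-1β translation or stability, or masking of the cytokine in the ELISA.

I would follow up in this order:

1. Exclude interference by adding the protein to finished LPS supernatants and IL-1β standards. Poor recovery indicates a measurement problem, so try another antibody pair.
2. Blot lysates and supernatants for the 31 kDa precursor and 17 kDa mature form. Preserved precursor with less mature cytokine suggests impaired processing, less precursor suggests translation or turnover, and mature cytokine retained in cells suggests impaired release.
3. Prime with LPS for three hours, add the protein, then trigger with 5 mM ATP or 10 µM nigericin for 30 to 60 minutes, using MCC950 as an inhibitor control. Inhibition of ATP alone points towards P2X7, and of both towards NLRP3 or downstream. If neither changes, consider the alternative inflammasome pathway that human monocytes use with LPS alone.
4. Measure ASC specks and caspase-1 activity to distinguish assembly from enzyme inhibition.

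Use several donors, a dose range, and matched buffer and albumin controls, since excipients or co-purified material may carry the activity. If mRNA was measured only late, also check it at two to four hours.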